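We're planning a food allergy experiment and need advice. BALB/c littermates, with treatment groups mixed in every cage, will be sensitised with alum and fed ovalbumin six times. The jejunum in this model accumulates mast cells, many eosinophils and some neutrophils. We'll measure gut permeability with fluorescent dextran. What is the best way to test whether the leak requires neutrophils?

Cage differences in gut flora are the usual objection, but mixing your groups takes care of that.

I'd think harder about carrying a cell-targeting tool into a new organ and inflammatory state. Its reputation comes from a limited set of tissues, and whatever else it hits in yours will silently add to the apparent importance of the intended cell. The OX40-Cre mouse is a good warning. Used to delete genes in T cells, it also acts in epidermis, so T cells can be blamed for disease that arises in the skin itself.

You would naturally choose anti-Ly6G, clone 1A8, and your unintended casualties could be eosinophils. A tighter barrier would then make neutrophils look more necessary than they are. In type 2-inflamed lungs, 1A8 can lower eosinophils along with neutrophils, probably because many express Ly6G. I can't say that gut eosinophils behave likewise, so find out.

First stain inflamed jejunum from mice that have had no 1A8, with a fluorescence-minus-one control to reveal dim Ly6G on eosinophils. Next compare absolute counts after 1A8 and isotype, identifying both populations without Ly6G and checking cytospins. Preserved eosinophils would let you attribute an improvement to neutrophils. Otherwise, add anti-CCR3 with its own control, and verify that it leaves neutrophils alone and clears eosinophils at least as well. If both treatments reduce leak, eosinophil loss could explain both results.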